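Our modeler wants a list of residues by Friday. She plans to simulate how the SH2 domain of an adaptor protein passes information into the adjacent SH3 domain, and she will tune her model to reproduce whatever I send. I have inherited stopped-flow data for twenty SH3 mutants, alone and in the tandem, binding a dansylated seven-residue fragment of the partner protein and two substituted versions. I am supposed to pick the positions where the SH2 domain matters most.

If I just rank the differences, she may spend months fitting something peculiar to this fragment. Strong distal couplings can vanish with a longer ligand, leaving the two constructs looking more alike. Agreement between my two substitutions won't protect her, since both sit in the same short, labeled molecule. Matching affinities wouldn't either.

So I need a natively extended peptide and a matching substituted version. With both constructs, I'll repeat the cycles for my candidates and a few near-zero positions, taking koff/kon from phases of the same conformation. Each coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], using Kd for the protein mutant, ligand mutant, wild-type pair and double mutant. Negative means more than additive weakening.

Then I'll take tandem minus isolated for each peptide, with replicates and propagated errors. Anything under about 0.2–0.3 kcal/mol is unconvincing. Only differences that persist become fitting targets, and those that disappear get listed as specific to that peptide's complex, whether through length or dye position. Friday's list must be marked provisional, for the dansylated seven-residue peptide only.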